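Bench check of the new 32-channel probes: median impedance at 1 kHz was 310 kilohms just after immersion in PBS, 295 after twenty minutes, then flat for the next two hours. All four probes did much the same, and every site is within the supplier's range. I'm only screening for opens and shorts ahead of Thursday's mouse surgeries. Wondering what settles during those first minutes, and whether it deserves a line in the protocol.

Most likely you're seeing the sites finish wetting. A dry electrode doesn't make full contact with saline straight away. As PBS works into the surface texture and tiny air pockets dissolve, the effective area grows and impedance falls. Coatings such as PEDOT or iridium oxide also hydrate, and PBS that started cool will contribute as it warms.

A 5% drop that levels off on all four probes is normal, and far too small to affect a screen for opens and shorts. On these readings, they're fine for Thursday.

It deserves one line, mainly so that everyone's numbers are comparable: "Soak in room-temperature PBS for 20 minutes before measuring impedance at 1 kHz; a small initial fall is normal." There's no need to repeat the two-hour run.

For routine screening, I'd do the following:

1. Keep the reference electrode and immersion depth the same each time, and keep the connector dry, since saline there can mimic a short.

2. Compare each site with the supplier's range and the probe median. Opens usually read several megohms or more. If a site reads high, dip it again and remeasure before rejecting it, as a bubble can look the same.

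3. Look for pairs with nearly identical readings at about half the median. Two sites shorted together can still fall within a generous supplier range. If the same channels look odd on every probe, check the headstage or adapter.

4. Rinse with deionised water straight afterwards so salt doesn't dry on the sites, then air dry without touching the shanks.

5. Save the values for each channel with the probe's serial number, so you can tell later whether a bad channel started that way.

Expect higher readings once the probes are in the brain, because tissue conducts less well than PBS. A rise across all sites on Thursday wouldn't by itself mean damage, but if every channel suddenly reads open, check the ground and reference connections first.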